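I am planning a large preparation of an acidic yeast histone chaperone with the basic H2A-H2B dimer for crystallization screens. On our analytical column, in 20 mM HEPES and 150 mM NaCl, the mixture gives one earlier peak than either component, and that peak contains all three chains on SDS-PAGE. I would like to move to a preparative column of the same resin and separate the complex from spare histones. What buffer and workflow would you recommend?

A hasty recommendation would see an acidic protein with a basic partner, call for almost salt-free buffer, and put a good preparation at risk for no gain. Very low salt can permit nonspecific attraction, make free basic proteins stick to resin, and cause some proteins to aggregate.

Such conditions are worth testing when you suspect charge-driven binding and have yet to see a complex survive. Adenovirus C5 hexon and human lactoferrin are the known example, holding together at 5 mM NaCl and largely separating at 10 mM. Your components already co-elute at 150 mM, in a shifted peak whose contents you can see on a gel. However much charge contributes to their binding, the complex tolerates that salt.

Scale up in the usual way.

1. Prepare the same buffer you use analytically, including its pH and any additives, and equilibrate the preparative column in it.
2. Bring the chaperone and the histone dimer into that buffer. If the histones are stored in high salt, account for it so that the final mixture matches your working conditions.
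3. Combine them at the ratio and for the incubation time that you use on the small scale, keeping the spare component on the histone side.
4. Inspect the mixture for precipitation and centrifuge it before loading. Keep the injection within the recommended volume for the column.
5. Collect fractions across the whole profile. Use the behavior of the separate components to help assign the peaks.
6. Run SDS-PAGE across the early peak and the later material. Choose fractions in which the chaperone and both histones appear together in steady proportions, avoiding the void volume and any trailing shoulder.
7. Pool and concentrate those fractions, then reinject a little on the analytical column to check that the sample is still uniform.

You need no low-salt comparison for this job. Stay at 150 mM NaCl and take the pooled complex into your screens.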